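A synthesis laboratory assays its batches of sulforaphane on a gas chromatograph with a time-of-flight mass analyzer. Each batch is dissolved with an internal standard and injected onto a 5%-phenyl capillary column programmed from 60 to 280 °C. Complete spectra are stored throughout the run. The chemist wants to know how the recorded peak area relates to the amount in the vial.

A molecule's arrival time reflects every form it took along the column. Sulforaphane that decomposes midway finishes as faster-moving 3-butenyl isothiocyanate. Because conversion happens at many positions, the product spreads into a hump just ahead of sulforaphane, whatever the analyzer. Total loss therefore comprises the product's normal early peak plus this easily missed hump. Conversion grows with temperature and time, and the column supplies nearly all the time. Accordingly, keep the oven at 150 °C until sulforaphane emerges, and confirm that a standard shows no m/z 113 hump. Brief passages through a 225 °C inlet (20:1 split) and a 290 °C transfer line cost under 1% together.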